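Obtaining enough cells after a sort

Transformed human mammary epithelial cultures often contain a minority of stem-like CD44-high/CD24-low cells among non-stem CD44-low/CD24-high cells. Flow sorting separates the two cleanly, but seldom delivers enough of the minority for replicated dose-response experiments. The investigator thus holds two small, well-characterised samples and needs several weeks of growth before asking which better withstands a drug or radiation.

A common approach is to plate the cells in serum-free mammosphere medium, on the assumption that it preserves stemness. This confuses selection with stabilisation. Sphere cultures become rich in stem-like cells largely because the others die. On adherent plastic, the same medium allows even a very pure stem-like fraction to produce epithelial CD44-low/CD24-high cells within two weeks, and it fails to sustain sorted non-stem cells. One population is diluted and the other lost.

Instead, sort to a purity exceeding 99.5% and culture both fractions attached in complete medium, where their phenotypes can persist for approximately a month. Prepare it from equal parts DMEM and F12, with 10% foetal calf serum, EGF at 10 ng/mL, insulin at 10 µg/mL and hydrocortisone at 0.5 µg/mL. Penicillin/streptomycin may be included, but 1 µg/mL puromycin is suitable only for resistant lines. Measure each fraction's growth to choose plating densities and passage intervals, as no optimum is known.

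Verify identity by CD44/CD24 cytometry each week and on the day of the assay, setting gates with parental cells. The stem-like culture should retain its mesenchymal shape and vimentin, and remain negative for cytokeratin 14. A gain in CD24 or the appearance of epithelial islands indicates drift, and the medium should be reviewed before any repeat sort.

To verify function, seed a separate sample under sphere conditions at 5,000 cells per well in ultralow-attachment 96-well plates. Dissociate and reseed after seven days. Stem-like cells should form a second generation of spheres, and non-stem cells only minute aggregates.

Support for this procedure is limited, and laboratories disagree. Serum has not been isolated as the stabilising component, and other serum-free media, such as MEGM with pituitary extract, may support both fractions. Before adopting another formulation, another line or primary tumour cells, compare the viability, markers and morphology of both fractions after 14 days in each candidate medium.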